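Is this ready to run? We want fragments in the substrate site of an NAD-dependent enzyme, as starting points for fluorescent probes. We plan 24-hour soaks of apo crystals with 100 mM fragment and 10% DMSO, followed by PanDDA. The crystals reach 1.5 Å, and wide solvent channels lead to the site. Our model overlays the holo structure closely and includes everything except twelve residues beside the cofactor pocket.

The customary concern is that crystal packing blocks access, but your channels answer that. I'm more interested in your calling hits by their departure from a norm without knowing how much blank samples depart from it. A little variation among many ordinary observations can supply most of the apparent discoveries. Genome searches show this: normal DNA fragments that happen to be unusually long or short can be read as new insertions of the Alu repeat.

Those twelve residues probably form a mobile loop. Its less common positions, like the odd fragment lengths, would be flagged as events, exaggerating binding and hiding the fragments you want.

So it isn't ready yet. Neither 1.5 Å data nor a close overlay protects an apo screen from being overwhelmed by loop events. Regrow the crystals with saturating NAD, using 5 mM to start, and keep substrate out so that your site remains available. Verify cofactor density and loop order after a 24-hour mock soak, then pilot about 40 solvent-only crystals alongside some fragment soaks.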